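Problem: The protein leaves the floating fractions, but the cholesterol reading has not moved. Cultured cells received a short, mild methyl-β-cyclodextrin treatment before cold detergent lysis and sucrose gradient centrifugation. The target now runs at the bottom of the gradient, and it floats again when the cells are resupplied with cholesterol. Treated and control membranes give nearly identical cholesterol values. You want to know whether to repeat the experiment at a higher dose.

Likely cause: The reagent may have extracted something you did not assay. Phosphatidylcholine and sphingolipids can fall while bulk cholesterol looks steady. Extra cholesterol may then restore membrane order in their place, so rescue does not identify the missing lipid.

Remedy: Keep the dose and measure all three lipid classes.

1. Set up vehicle, treated, add-back and time-matched recovery dishes beside your gradient dishes, in at least three independent experiments.
2. Wash and homogenize the cells without detergent, remove nuclei, and pellet membranes at 100,000 × g for an hour.
3. Assay protein and cholesterol. Blot total target and flotillin to exclude protein loss.
4. Quantify phosphatidylcholine and sphingolipids in chloroform and methanol extracts by mass spectrometry or calibrated thin-layer chromatography.
5. Calculate each loss as 1 − treated/vehicle, using amounts per milligram of protein.

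If other lipids fall, report a cyclodextrin-sensitive effect reversed by cholesterol loading. Findings differ between laboratories, and cholesterol often does drop, so check the pattern in your own cells. Bulk assays can also miss losses confined to the plasma membrane.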